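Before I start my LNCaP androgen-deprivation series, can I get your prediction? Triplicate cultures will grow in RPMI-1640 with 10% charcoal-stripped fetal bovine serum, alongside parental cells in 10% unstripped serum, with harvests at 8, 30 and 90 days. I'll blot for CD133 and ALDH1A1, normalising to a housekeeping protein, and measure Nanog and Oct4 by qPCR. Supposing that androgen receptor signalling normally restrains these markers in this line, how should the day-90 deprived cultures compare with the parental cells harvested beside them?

If this series misled despite even loading and well-behaved parental cells, the likeliest hidden step would be the serum change. Charcoal removes retinoids, thyroid hormone and other lipophilic factors along with androgens, and the parental comparison cannot separate these losses. To reverse the prediction, however, they would have to outweigh sustained loss of receptor signalling in a strongly androgen-dependent line. That is unlikely across the panel, although they could alter the size of individual responses. Stripped serum supplemented throughout with dihydrotestosterone would settle the attribution.

A second blind spot is that Nanog and Oct4 have processed pseudogenes, so residual genomic DNA can give clean amplification even with junction-spanning primers. With scarce transcripts, that background could flatten a real difference. DNase treatment and reactions lacking reverse transcriptase make this a minor concern, though transcribed copies require discriminating primers.

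On the stated supposition, day-90 deprived cultures should show more CD133 and ALDH1A1 protein and more Nanog and Oct4 mRNA than the parental cells harvested beside them. Parental bands may be faint or undetectable, making the direction more dependable than the fold change. By then, the increase could reflect both derepression and enrichment of cells that tolerate deprivation.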